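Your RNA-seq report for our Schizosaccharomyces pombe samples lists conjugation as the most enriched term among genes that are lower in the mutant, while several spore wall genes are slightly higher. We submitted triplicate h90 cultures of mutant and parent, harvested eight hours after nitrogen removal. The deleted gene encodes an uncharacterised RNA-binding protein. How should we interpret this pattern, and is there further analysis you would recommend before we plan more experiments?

The likeliest reading is that the mutant mounts a weaker or later mating response, possibly through reduced Ste11 activity or pheromone signalling. That could be indirect, so these genes are not necessarily targets of your protein. I would give the spore wall genes less weight for now, as small changes in weakly expressed genes are often noise. If their rise is solid, the main alternative is that the mutant is running ahead, with mating genes already declining at eight hours. A third possibility is that the protein normally helps repress certain meiotic transcripts.

First check that replicates cluster by genotype, that reads are absent over the deletion, and that the spore wall genes have reasonable counts and adjusted p-values below 0.05. Then plot fold changes for the published nitrogen starvation, pheromone response, and early, middle and late meiotic gene sets from Mata and Bähler. Lower ste11, mei2 and pheromone genes without a general meiotic rise would favour poor induction. A coordinated rise in mei4 and the middle genes would favour faster progression, while a few isolated increases would suggest selective derepression.

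Also compare M-specific with P-specific genes. A strong skew could mean a switching defect or heterothallic variants in your h90 stock, either of which reduces mating. Iodine staining of single colonies after three or four days on sporulation medium is a quick check, as healthy h90 colonies stain uniformly dark.

At the bench, I would start by counting zygotes and asci at 0, 4, 8, 12 and 24 hours after nitrogen removal, scoring about 300 cells per replicate at matched densities. Include DAPI staining to follow meiosis, and freeze pellets for RT-qPCR of ste11, mei2 and mei4. This separates reduced, delayed and accelerated mating, and the zero point reveals expression before starvation. Confirm any phenotype with an independent deletion or complementation before investing in RIP-seq or CLIP to find direct targets.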